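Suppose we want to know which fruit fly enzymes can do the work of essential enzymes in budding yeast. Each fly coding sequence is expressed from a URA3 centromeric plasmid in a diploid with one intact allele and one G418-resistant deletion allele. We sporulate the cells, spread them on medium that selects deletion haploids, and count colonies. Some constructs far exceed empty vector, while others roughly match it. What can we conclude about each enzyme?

A plate count is the sum of visible rescued colonies and background. A clear, plasmid-dependent excess, judged beside empty vector and the native gene, can therefore be accepted. The reverse inference fails, since weak rescue may add too little to notice. A successful native control demonstrates only sensitivity to strong rescue, and even native rescue sometimes goes unseen. Altogether, about a third of real complementation can be missed, for reasons not fully established.

To remove the background, we must follow individual spores. Hence every negative or ambiguous construct needs tetrad dissection, with both controls. Use the same diploid, nonselective medium so that all four spores are scorable, and about a week of growth.

Meiosis yields two wild-type and two deletion spores. Without rescue, at most two live. With rescue, deletion spores also live if they inherit the plasmid. Since only some do, three survivors are as legitimate as four.

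Replica plating identifies them. Growth on G418 shows the deletion, growth without uracil shows the plasmid, and failure on 5-FOA shows that the plasmid is indispensable. Any colony meeting all three conditions counts, however small.

Now let p be the chance of inheriting the plasmid. In N tetrads, we expect 2Np plasmid-bearing wild-type spores and equally many plasmid-bearing deletion spores. The G418-sensitive, Ura-positive count thus estimates the opportunities for rescue. Start at N = 20 and continue until that count is about fifteen.

The calls follow. Recurrent rescued spores mean complementation, termed partial if consistently smaller than native-gene rescues. None, given enough opportunities and a rescuing native control, means no complementation, although expression, localization, or codons may be to blame. Native failure in tetrads, or viable empty-vector deletion spores, leaves the question open.

The one-third estimate does not follow from this argument. It has slender support, and findings vary between laboratories, so tabulate the two assays separately and check it for your enzymes.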